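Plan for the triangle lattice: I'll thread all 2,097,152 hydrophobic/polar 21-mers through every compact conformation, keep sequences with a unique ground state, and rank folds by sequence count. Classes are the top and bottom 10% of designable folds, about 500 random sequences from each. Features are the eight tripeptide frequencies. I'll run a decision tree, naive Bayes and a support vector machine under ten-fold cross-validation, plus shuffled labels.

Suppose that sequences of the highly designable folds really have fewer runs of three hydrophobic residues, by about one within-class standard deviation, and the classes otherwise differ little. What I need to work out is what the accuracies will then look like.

Your classifiers see only the tripeptide frequencies, so their accuracy depends on how much those distributions overlap. With two equally sized, roughly normal classes one standard deviation apart, the best threshold lies half a standard deviation from each mean and classifies about 69% correctly. HHH counts are discrete and skewed, which could move that by a few points.

Could 500 sequences per class be unrepresentative enough to change this? The standard error of the class difference is about 0.06 standard deviations, against an effect of one. The corresponding uncertainty in accuracy is roughly 1.5 percentage points, and 900 training examples are ample for eight features. A larger sample would tighten the estimate without appreciably raising it.

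The features are also dependent, since they sum to one and overlapping triplets share residues. Fewer HHH triplets must be balanced elsewhere, so naive Bayes may count some evidence twice, while the support vector machine may gain a little from the correlations. A large gain would require substantial additional separation, which your supposition gives little reason to expect. A lower overall hydrophobic content could produce the same HHH signal, so the accuracy alone would not show that residue order matters, but that affects the interpretation without changing the score.

If there were no class difference, held-out accuracy would sit near 50%. Your shuffled labels should show exactly that, mostly between 47% and 53%, well clear of the expected signal.

Expect all three classifiers to score roughly 65–72%, centred just under 70%. The support vector machine should be near 69%, with naive Bayes similar or slightly lower, and the tree perhaps a few points lower if it adds noisy branches after splitting on HHH. That modest accuracy is what a real one-standard-deviation difference should give, and small gaps between the classifiers will mean little.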